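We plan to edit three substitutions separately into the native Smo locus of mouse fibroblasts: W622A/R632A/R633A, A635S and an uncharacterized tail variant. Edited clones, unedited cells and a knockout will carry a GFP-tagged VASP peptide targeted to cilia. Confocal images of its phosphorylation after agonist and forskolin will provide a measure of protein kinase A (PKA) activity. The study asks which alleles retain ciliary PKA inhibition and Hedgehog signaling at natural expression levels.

**Outcomes.** Reporter suppression and Gli1 induction will be separate outcomes. With inducible Smoothened (SMO) in fibroblasts, W622A/R632A/R633A suppresses the reporter but fails to induce Gli1, so imaging alone would misclassify it as active. Whether this holds at endogenous expression is open, and results differ between labs. We will therefore measure both outcomes in every clone.

**Procedure.**

1. Without the agonist SAG, we will titrate forskolin to an intermediate response and confirm that H89 blocks it, to show that the signal depends on PKA and has room to fall.
2. Every clone will be run with and without SAG beside knockout and unedited cells. We will start from conditions that work in the inducible system: 100 nM SAG for 24 hours, then 100 nM forskolin for 15 minutes for imaging.
3. Matched cultures will be harvested for Gli1 mRNA.
4. We will check that ciliary SMO levels match, since unequal amounts could be mistaken for unequal activity.
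5. Cilia will be segmented on GFP. Each will be scored as (phospho-VASP minus its surrounding background) divided by (GFP minus its surrounding background).

**Controls.** The knockout defines the signal without SMO. The triple mutant will not serve as a negative control for suppression. A635S is impaired on both outcomes in the inducible system and will be our comparator for weakened suppression, without any assumption that it equals the knockout.

**Decisions.** If SAG-treated unedited cells do not differ from the knockout, we will fix the assay before interpreting any allele. If the outcomes disagree, we will first try a SAG titration beside unedited cells, though its ability to expose a partial defect is unproven. Agreement will apply only to the alleles and conditions tested. An allele with a low signal and no Gli1 induction will be reported as exactly that, with no claim of normal PKA binding or pathway activation.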